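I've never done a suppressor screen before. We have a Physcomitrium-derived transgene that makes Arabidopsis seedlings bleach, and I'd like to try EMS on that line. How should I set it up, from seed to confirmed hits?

1. Bulk a homozygous, single-insertion line that bleaches uniformly. If bleaching is lethal, you'll need inducible expression or permissive conditions.
2. Rock 10,000 seeds (200 mg) in 0.2 to 0.3% EMS for 12 to 15 hours. EMS is carcinogenic, so use a fume hood and inactivate waste with thiosulfate and NaOH.
3. Wash ten times, sow, and harvest M1 plants in pools of 50 to 100.
4. Screen 1,000 to 2,000 M2 seedlings per pool for greening, then retest in M3.
5. Sequence the transgene and check expression, since broken or silenced transgenes are the usual false hits.
6. Backcross to the parental line and sequence about 50 pooled green F2s alongside the parent. Check the F1 first, since even loss-of-function suppressors can be dominant. If it's green, pool only F2s whose progeny are all green, to exclude heterozygotes.
7. Confirm candidates by complementation or independent alleles from different pools.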